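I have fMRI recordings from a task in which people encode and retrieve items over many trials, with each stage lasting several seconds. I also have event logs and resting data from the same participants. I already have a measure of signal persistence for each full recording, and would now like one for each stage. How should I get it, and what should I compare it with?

Stitching brief task segments together usually raises their Hurst exponent to near that of segmented rest, so your full-recording values would be a misleading baseline.

Append equal stretches from each stage's onsets in trial order. Assemble an equally long series from shuffled resting stretches of that duration. Run detrended fluctuation analysis on all of them, fitting the same straight, small-scale part of the log-log plot. Then compare encoding, retrieval and rebuilt rest one region at a time, because averaging can erase stage differences. Evidence across designs is sparse, so verify the rise in yours.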